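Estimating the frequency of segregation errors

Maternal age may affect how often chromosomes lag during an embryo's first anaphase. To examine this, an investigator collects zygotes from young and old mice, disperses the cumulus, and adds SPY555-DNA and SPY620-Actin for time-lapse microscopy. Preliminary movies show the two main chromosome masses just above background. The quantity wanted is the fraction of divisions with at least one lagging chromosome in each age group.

An error frequency is only as reliable as the ability to see a single chromosome. When whole chromosome masses barely exceed background, a laggard can go undetected and the division will be scored as normal. Raising the light or dye dose may itself perturb mitosis. The first remedy to try is removal of the zona pellucida, which is reported to enhance labeling of mouse zygotes markedly despite the small size of these probes.

1. In both age groups, expose a few cumulus-free zygotes at a time to acid Tyrode's. Keep them in view and withdraw them as soon as the zona is gone.
2. Rinse immediately in several KSOM drops. Handle the fragile, adhesive cells gently.
3. Stain in 500 µL KSOM with SPY555-DNA (1:1,000) and SPY620-Actin (1:2,000) for 1.5 hours at 37°C in humidified 5% CO₂, with no oil overlay.
4. Wash into medium holding each dye at 1:1,500, transfer to the chamber in it, and then cover with mineral oil.
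5. Determine exposure anew on zona-free embryos, allowing room for the brightness of condensed chromatin. The preliminary settings may now saturate the main masses and obscure a nearby laggard.
6. Compare mitotic timing and cleavage with unstained intact and unstained zona-free controls, so that acid injury can be told apart from dye or light toxicity.
7. For each age, divide the number of divisions with a laggard by the number of scorable divisions, and report how many were unscorable.

Keep the preliminary intact embryos out of this calculation. If one age group contained more of them, poorer detection could pass for a lower error rate.

The staining benefit has been described by only one laboratory and has not been quantified. To verify it, stain siblings with and without zonae together, image them at the same unsaturated settings, and calculate the zona-free to intact ratio of background-subtracted intensity in each channel.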